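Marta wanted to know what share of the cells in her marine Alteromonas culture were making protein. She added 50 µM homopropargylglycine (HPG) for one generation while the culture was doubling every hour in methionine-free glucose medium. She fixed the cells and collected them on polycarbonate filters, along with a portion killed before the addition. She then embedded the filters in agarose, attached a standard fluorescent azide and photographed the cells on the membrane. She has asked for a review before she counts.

Keep the preparation and score the images against the killed control, using a threshold that leaves under 2% of killed cells positive. That comparison is what the answer rests on, and Marta already has the material for it.

Her preparation would be a concern for barely active cells given nanomolar HPG, as in deep seawater. Their signal lies so near the background that dye apparently held by agarose, glare from the membrane and an inefficient click reaction can hide many of them. Such samples call for clicking before embedding, picolyl azide and transfer to gelatine-coated glass.

Marta's cells, however, were doubling hourly, with abundant HPG and no added methionine to compete with it. They made a generation's worth of protein with the label present and should stand far above the background. Extra sensitivity would brighten cells that already count as positive, while transfer would add handling and some cell loss.

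She can finish in the ordinary way.

1. Confirm from her notes that live and killed wedges had the same fresh copper click mixture, the same incubation in darkness and the same washes.
2. Check that both were counterstained with DAPI and photographed at one fixed exposure. If the live cells saturate the camera, shorten the exposure and photograph both again.
3. Outline at least 800 DAPI-stained cells per replicate, choosing fields without looking at the HPG channel.
4. Apply the killed-control threshold, accepting only HPG signals that coincide with DAPI.
5. Divide the positive count by the DAPI count and multiply by 100. If she also wants activity per cell, calculate mean grey value × signal area / incubation hours.

A glance at the intensity histograms should show the labelled population well clear of the killed one. Her routine approach suits this culture, and there is no reason to repeat the staining.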